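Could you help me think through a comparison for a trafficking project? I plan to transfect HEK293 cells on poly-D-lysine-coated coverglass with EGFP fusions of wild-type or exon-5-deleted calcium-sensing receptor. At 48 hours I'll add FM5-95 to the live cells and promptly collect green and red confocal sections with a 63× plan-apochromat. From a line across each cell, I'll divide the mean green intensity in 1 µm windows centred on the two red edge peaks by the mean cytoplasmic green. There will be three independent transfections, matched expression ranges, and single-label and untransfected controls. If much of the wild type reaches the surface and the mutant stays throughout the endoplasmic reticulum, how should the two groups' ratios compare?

Let's sketch what each window contains. Centred on the membrane, it covers about half a micrometre of cell and half a micrometre of medium. Surface receptor puts a bright peak in the middle, whereas reticulum fills only the inner half, at most. Dividing by cytoplasmic green cancels overall brightness, but we shouldn't expect a ratio of one to mean no surface receptor.

Now suppose the optics displace red relative to green. The shift would be the same for both constructs, but it needn't cancel, because a sharp membrane peak and a broad internal signal respond differently. To erase the contrast, though, it would have to approach half a micrometre. With a plan-apochromat we expect roughly 0.1 µm or less laterally, so the peak stays inside the window. Averaging opposite edges helps further, since one window moves inward as the other moves outward, and a small axial offset matters little in mid-cell sections.

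What else differs between the groups? The mutant has more of its fluorescence in reticulum, some of which lies too close to the membrane to resolve. To mimic surface expression, it would have to be strongly concentrated there, and reticulum spread throughout the cell won't be. We should just keep the nucleus out of the cytoplasmic mean in both groups.

So we expect a clearly higher ratio for wild type, probably above one, and a mutant ratio below one, roughly 0.5 or somewhat less. The comparison works as planned as a relative measure of surface localisation.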